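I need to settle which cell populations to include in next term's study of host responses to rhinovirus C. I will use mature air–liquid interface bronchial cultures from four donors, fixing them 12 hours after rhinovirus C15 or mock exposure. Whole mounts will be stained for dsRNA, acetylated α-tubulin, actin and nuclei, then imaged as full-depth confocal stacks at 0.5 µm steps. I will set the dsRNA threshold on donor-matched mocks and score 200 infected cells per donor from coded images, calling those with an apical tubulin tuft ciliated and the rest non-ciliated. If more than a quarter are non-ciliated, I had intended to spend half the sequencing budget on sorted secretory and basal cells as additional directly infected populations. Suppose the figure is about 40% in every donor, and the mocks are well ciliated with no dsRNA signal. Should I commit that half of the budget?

A figure of 40% from 200 cells has a sampling uncertainty of about seven percentage points, and it recurs in four donors, so chance does not explain its exceeding a quarter. Coded images limit scoring bias, and clean mocks make background dsRNA staining unlikely. Full-depth stacks with actin outlines should also keep me from missing a tuft or assigning signal to a neighbour very often. I can believe that these cells are infected and have no tuft.

But what were they when the virus entered? Rhinovirus C uses CDHR3, which in airway epithelium is concentrated on ciliated cells. Secretory cells are much less plausible targets, and basal cells are largely out of reach of apical virus in an intact culture. Meanwhile, rhinovirus replication damages ciliated cells, which can lose their cilia, round up and be extruded. Twelve hours is enough for a replication cycle, so I cannot assume that this damage has yet to begin, although labs report mixed results on whether cilia are lost this early. The well-ciliated mocks show that the cultures differentiated and that the stain works, but their cells have suffered no infection and cannot tell me whether a tuft survives one.

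If two in five infected ciliated cells lost their tufts, I would get exactly this result with no other lineage infected, and I would get it in every donor. Nothing in my panel positively identifies a secretory or basal cell. I could then spend half the budget sequencing bystanders and interpret their response to their neighbours' interferon as a response to direct infection.

I think cilia loss is the likelier explanation, though I cannot exclude some infection of other cells, so I will not commit the money on this count. I will first stain matched cultures for dsRNA with a basal body marker, since the many centrioles of a ciliated cell should outlast its cilia, alongside SCGB1A1 and MUC5AC for secretory cells and KRT5 for basal cells. Those populations will be funded as directly infected only if a substantial fraction of dsRNA-positive cells carry their markers.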